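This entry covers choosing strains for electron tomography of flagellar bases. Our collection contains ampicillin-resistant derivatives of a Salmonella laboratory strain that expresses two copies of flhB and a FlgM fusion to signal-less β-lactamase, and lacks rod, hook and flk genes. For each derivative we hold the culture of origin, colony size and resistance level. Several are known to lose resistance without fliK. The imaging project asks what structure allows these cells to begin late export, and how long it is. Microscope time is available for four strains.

Classify the collection before booking the microscope. Choosing the most resistant strains may select cells that never switched, and choosing FliK-dependent strains does not guarantee a structure to image.

1. Purify large and small colonies from independent cultures, keeping the second flhB expressed. Picking by size can skew the classes. If more isolates are needed, plate about a billion cells from each of ten or more cultures on bile-salt agar with 15 µg/mL ampicillin, adjusted against the parent, and replica-plate away the background.
2. Remove fliP from a copy of each isolate, and exclude any that stay resistant. This step saves the most microscope time. When flhB mutants are masked, around half the survivors can carry secY (prl) alleles that pass the unchanged reporter through Sec.
3. Examine secY in the excluded strains, and look for deletions fusing the flgA signal peptide to the reporter. Markers near secY, flhBAE and fliE–fliR help place unresolved mutations.
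4. Sequence fliQ, fliP and fliR in the retained strains. Partial pore defects let FliK activate switching without a rod or hook, so there may be no length to report.
5. Build a fliK deletion and a separate flk restoration for each. Both should silence late export in pore mutants. FliK independence points instead toward loss of FlhB's cleaved domain.
6. Record ampicillin MICs with FlgE-Bla and FliK-Bla in a rodless background. Reduced early export supports an impaired pore, although some pore mutants score normally.
7. Test recurring alleles for recessiveness, then cover recessive ones with the wild-type gene and reselect. This avoids imaging the same mutant four times.

Image distinct, verified flagellar mutants beside the parent, and expect no added structure in pore mutants. Describe delayed FliK transit as a hypothesis. Class proportions are poorly established, so enter our own counts in the strain records.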